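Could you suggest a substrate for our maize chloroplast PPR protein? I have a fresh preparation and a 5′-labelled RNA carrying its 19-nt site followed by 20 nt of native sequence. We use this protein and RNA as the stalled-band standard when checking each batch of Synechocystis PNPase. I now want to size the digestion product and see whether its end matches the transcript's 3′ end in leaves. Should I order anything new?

Keep your tailed RNA, digest it as usual, and size the product on a denaturing gel beside a single-nucleotide ladder. Tails cause trouble when PNPase loads on them and runs through a bound protein, which is why an untested protein first gets an RNA ending 0–1 nt past its site. Yours already stalls this enzyme on this substrate, and you need the tail to reveal the stopping point. Outcomes differ among laboratories, so check the fresh preparation alongside BSA and protein-only lanes. Then compare the product's end with the leaf transcript's.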